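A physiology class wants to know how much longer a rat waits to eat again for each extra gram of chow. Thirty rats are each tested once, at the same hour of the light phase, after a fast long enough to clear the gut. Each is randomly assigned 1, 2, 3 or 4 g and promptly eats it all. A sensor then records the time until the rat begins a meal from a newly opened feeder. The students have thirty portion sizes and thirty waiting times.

Question 1. Most people would first plot waiting time against portion size and fit a line. When does that approach fail?

It fails when animals eat again before earlier food has cleared, as freely fed rats often do. Meal size then tracks fullness poorly. One must carry the leftovers forward with a square-root emptying model and regress intervals on the estimated fullness.

Question 2. Does this class need that reconstruction?

It does not. Each rat eats one portion on an empty gut, so fullness at the end of the meal is essentially the portion size. The model would hand back the numbers the students already have.

Question 3. How should the students calculate and report their answer?

They should fit wait = a + b × grams by ordinary regression, check that a straight line suits the plot, and report b with its confidence interval. The slope gives the extra minutes per gram, while a estimates baseline waiting. The result describes fasted rats and should not be assumed to hold during free feeding.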